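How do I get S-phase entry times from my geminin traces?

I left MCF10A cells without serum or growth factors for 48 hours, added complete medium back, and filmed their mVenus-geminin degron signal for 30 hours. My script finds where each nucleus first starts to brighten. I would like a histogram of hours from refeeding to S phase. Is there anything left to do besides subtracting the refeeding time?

Best answer: In the first cycle after starvation, MCF10A cells begin detectable EdU incorporation roughly an hour after geminin starts rising, although these events nearly coincide in cycling cells. Your histogram would therefore sit early. Plot onset + d − refeeding time instead.

To measure the delay d, end a movie with a 10–15 minute EdU pulse while cells are entering S phase, and fix immediately. Bin cells by time since onset, and find where median EdU stays above reporter-low G1 background. Until then, state that you assumed one hour, a figure with limited support.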